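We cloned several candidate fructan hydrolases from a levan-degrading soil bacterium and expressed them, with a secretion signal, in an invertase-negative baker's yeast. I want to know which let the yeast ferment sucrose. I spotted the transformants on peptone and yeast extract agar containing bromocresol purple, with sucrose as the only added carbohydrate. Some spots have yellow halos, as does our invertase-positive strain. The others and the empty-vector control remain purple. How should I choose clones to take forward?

A hasty list could wrongly include a negative spot sitting in acid that has spread from its neighbour, so check that each halo is centred on its own colony. Beyond that, the ordinary reading is right, and the yellow clones are your candidates.

Enzymes from levan degraders do need a different scoring rule when they are screened on unstained agar containing high-molecular-weight levan. Partial endo-cleavage can make that medium cloudier, so looking only for clearing misses activity. Your substrate is sucrose, however, and your signal comes from a pH indicator. You have added no polymer that could be partly digested, so there is no reason to hunt for turbid zones or analyse agar plugs.

Photograph the plates now and pick the clones with their own yellow halos. Restreak them, then spot equal amounts well apart on fresh indicator agar with both controls. Read them all at the same time and take forward those that turn yellow again. Report them as sucrose-fermenting transformants, since this plate does not test activity on levan.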